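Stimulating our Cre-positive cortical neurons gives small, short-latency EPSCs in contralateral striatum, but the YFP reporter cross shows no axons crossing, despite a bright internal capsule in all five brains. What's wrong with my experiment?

Probably nothing. Intratelencephalic cortical neurons commonly innervate contralateral striatum, and their thin collaterals can be invisible by native YFP in every brain, even when capsule bundles are bright. In order of likelihood:

1. The reporter is too dim. Stain spare sections with anti-GFP (1:1,000, 48 hours), then examine callosum and striatum by confocal.
2. Bilateral labeling hides the fibers' origin. Inject a strong Cre-dependent AAV expressing membrane GFP and synaptophysin-mRuby into one cortex of Cre mice without YFP, and wait three to four weeks. Search the opposite striatum even if the callosum looks empty. Include large injections, since small ones can miss sparse projections. This is also your fallback if staining fails.
3. The response comes through other neurons, especially if your line marks pyramidal tract cells, which project to ipsilateral striatum. With optogenetics, persistence in 1 µM TTX plus 100 µM 4-AP supports direct input. Electrical stimulation also recruits Cre-negative cells, so repeat that with Cre-dependent ChR2.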